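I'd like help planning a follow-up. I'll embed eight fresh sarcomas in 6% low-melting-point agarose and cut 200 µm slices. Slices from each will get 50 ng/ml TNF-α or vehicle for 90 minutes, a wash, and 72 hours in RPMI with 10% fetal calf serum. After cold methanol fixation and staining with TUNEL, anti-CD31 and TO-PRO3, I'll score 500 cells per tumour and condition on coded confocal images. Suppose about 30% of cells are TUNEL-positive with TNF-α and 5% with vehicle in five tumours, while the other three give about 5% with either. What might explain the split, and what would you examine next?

My first thought is that slicing and three days without a blood supply could cause apoptosis by themselves. But the vehicle slices undergo the same treatment and reach only 5%, and no cell is more than about 100 µm from a cut face. Culture stress might modify sensitivity to TNF-α, but it cannot alone account for an extra 25 percentage points.

Slice methods work best on cohesive, fairly uniform tissue that cuts evenly and admits reagents, so I wonder whether sarcomas qualify. They can be fatty, myxoid or densely fibrous, and dense matrix might keep TNF-α out of the three nonresponders. However, a roughly 50 kDa trimer should diffuse 100 µm through tissue in minutes to tens of minutes. Even slower entry should leave a responding rim, so poor access is unlikely to explain no increase at all.

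I also need to know which cells are dying, because TNF-α acts against sarcomas in patients largely through their vessels. These slices have no perfusion to lose, and endothelium is usually too small a fraction to supply the whole increase. Unless the tumours are highly vascular or heavily infiltrated by leukocytes, much of the death is probably in tumour cells.

I would therefore read the split as a real difference in TNF-α sensitivity between tumours under these conditions. The likeliest explanations are differences in TNFR1 abundance or in the balance between caspase-8 activation and NF-κB-driven protection, possibly tracking subtype or prior treatment. I would first rescore the existing images by CD31 status and distance from vessels, and compare response with histology, grade and vessel density. Next I would confirm apoptosis with cleaved caspase-3 alongside tumour and leukocyte markers, and measure TNFR1, caspase-8 and c-FLIP. In fresh slices, nuclear p65 after about 30 minutes would help distinguish tumours that fail to sense TNF-α from those that signal but resist death.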